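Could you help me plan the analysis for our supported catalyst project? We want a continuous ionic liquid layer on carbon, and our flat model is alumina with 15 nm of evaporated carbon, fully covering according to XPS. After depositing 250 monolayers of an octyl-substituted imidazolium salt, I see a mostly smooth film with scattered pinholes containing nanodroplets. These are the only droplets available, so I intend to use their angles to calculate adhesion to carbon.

First establish whether there is still carbon on the floors of those pinholes. An ionic liquid can dislodge an evaporated coating even while forming a mostly continuous film, and your XPS predates that contact. You could be selecting exactly the droplets that sit on alumina.

Image the floors by SEM at 20,000–100,000× and compare their texture with undosed bare and coated alumina. Look for pulled-back carbon, then seek AFM steps near 15 nm, allowing for liquid on the rims. Renewed aluminum peaks would corroborate damage, although liquid could conceal them.

Next, prepare 25, 50, 100, 150, and 200 monolayers, dosing separate bare pieces alongside. Similar carbon on indium tin oxide can open by about 200 monolayers, or half that with some liquids. That picture is mainly qualitative, so let your images set the limit for alumina.

Interpret wetting only below that limit and away from coating edges. If intact carbon carries a continuous film, report that as your wetting result. Describe any angles from damaged pinholes as apparent angles on an altered surface, and leave them out of adhesion calculations.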